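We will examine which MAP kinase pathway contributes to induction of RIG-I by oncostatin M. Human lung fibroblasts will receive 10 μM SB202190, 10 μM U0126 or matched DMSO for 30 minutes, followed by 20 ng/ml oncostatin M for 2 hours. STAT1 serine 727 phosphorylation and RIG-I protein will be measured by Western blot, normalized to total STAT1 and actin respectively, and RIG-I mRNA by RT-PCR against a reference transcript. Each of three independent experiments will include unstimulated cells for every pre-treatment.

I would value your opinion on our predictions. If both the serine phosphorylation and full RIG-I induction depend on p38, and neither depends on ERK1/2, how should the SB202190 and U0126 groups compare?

I picture myself as one of these fibroblasts. During the first 30 minutes, the inhibitor enters and reaches its target. SB202190 occupies my p38, or U0126 stops MEK from activating my ERK1/2. Assuming the drug stays in the medium, that block holds when oncostatin M arrives. Within minutes, my JAKs phosphorylate STAT1 on tyrosine 701, and serine 727 phosphorylation follows. Over the next hour or two, I accumulate RIG-I mRNA and begin translating it.

Am I still in the relevant state at harvest? By then I have made SOCS3 and my signalling is past its peak. The serine signal would have to return almost to baseline to erase the comparison, but it tends to outlast the initial burst, and the cytokine is still present. I expect a readable difference, provided I am lysed promptly with phosphatase inhibitors. My RIG-I protein lags behind its message, so its increase may be modest at two hours. That could make the protein comparison less sensitive, but it wouldn't reverse it.

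Could the drugs disturb me in other ways? At 10 μM, SB202190 can affect other kinases and trigger vacuole formation. Still, two and a half hours is short for general deterioration, and my unstimulated, drug-treated neighbours would reveal baseline shifts. Off-target effects matter more for proving that p38 is responsible than for this prediction.

Under your hypothesis, I expect SB202190 to reduce stimulated serine 727 phosphorylation towards baseline and blunt RIG-I induction, most clearly at the mRNA level. Some induction should remain because tyrosine-phosphorylated STAT1 can still drive transcription. U0126-treated cells should respond much like the stimulated DMSO group, with a phospho-ERK blot confirming that the drug worked. That pattern would support a p38 contribution to both responses, without proving that the serine phosphorylation itself causes the extra RIG-I expression.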